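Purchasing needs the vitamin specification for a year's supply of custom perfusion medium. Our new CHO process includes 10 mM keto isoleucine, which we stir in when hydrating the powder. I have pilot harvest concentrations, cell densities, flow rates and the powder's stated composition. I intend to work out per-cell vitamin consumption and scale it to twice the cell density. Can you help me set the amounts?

Hold the riboflavin figure until you have measured it in the prepared liquid. Keto isoleucine may eliminate more than half before it reaches the reactor. Working from the powder's composition would count that as consumption, and you would then double a loss that has nothing to do with cell number. Thiamine is a lower priority, as its adducts leave the supply practically intact.

Hydrate the powder with and without the additive. Assay riboflavin using an isotope-labeled standard, immediately and after cell-free holds matching both pilot and plant conditions. My estimate has little data behind it and should not go into a specification.

Recalculate pilot uptake as q = [D × (Cin − Cout) − R]/Xv, with perfusion rate D, measured inlet and harvest concentrations, volumetric chemical loss rate R in the vessel, and viable density Xv. Your required delivered concentration is the target residual plus (q × Xv + R)/D, using the new density and flow.

Allow separately for measured preparation and storage losses. Before ordering, confirm q with riboflavin restored, since the pilot cells may have been undersupplied.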